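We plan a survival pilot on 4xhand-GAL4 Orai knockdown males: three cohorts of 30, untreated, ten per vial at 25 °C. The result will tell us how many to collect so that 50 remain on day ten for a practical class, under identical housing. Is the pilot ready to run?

A driver chosen for one organ may act in others, whose effects then get mislabelled. Similarly, a mouse reporter used to count innate lymphoid cells also marks T cells and inflates the tally.

Your knockdown does damage wings, probably because hand is active in the wing hearts, making the apparent cardiac lifespan deficit about 2.5 times too big. But that misleads only someone assigning deaths to the heart. You need a head count, and a fly lost to bad wings is just as unavailable for class.

So run it as written, with wings on, counting deaths from every cause. Score survivors on day ten, divide 50 by the surviving fraction, and add a margin for variation between cohorts.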